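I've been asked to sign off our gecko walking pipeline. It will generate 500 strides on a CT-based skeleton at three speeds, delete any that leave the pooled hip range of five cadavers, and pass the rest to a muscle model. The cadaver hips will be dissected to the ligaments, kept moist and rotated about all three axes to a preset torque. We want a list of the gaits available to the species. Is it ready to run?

I keep returning to the deletion step, where the furthest we happen to move a few specimens becomes the furthest any animal can go. An observed extreme depends on who was sampled and how hard they were pushed. Even with unbiased testing, a sixth individual beats the maximum of five others one time in six.

Our five hips are that sample, and our torque setting is the push. Stripping off muscle loosens a joint, which makes the filter feel generous, but it could still discard real strides and leave the list too short.

A ligament-only range is no upper bound on living motion. Ordinary salamander walking can exceed it by about 20° in hip extension, while cadavers can differ by over 40°. That evidence is thin and the cause unresolved, so in geckos it's a suspicion, and I can't borrow 20° as a tolerance.

I won't sign yet. I'll tabulate each hip's endpoints, run both measured limits and limits widened in light of their spread, and report both lists. Strides that dislocate the hip or drive bone through bone can go. For the marginal ones, I'll request biplanar X-ray video of walking geckos and compare poses over the whole stride.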